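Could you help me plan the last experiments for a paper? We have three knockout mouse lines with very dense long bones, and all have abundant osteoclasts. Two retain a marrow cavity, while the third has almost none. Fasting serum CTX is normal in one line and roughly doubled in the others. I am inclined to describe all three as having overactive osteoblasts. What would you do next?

Test resorption directly in all three lines first. CTX can more than double even when osteoclasts hardly work, and normalizing to TRAcP 5b is unsafe because the mutation may also impair TRAP secretion. Grow osteoclasts with M-CSF and RANKL from about six mice per genotype, using spleen for the third line and its littermates. Measure resorbed area per osteoclast on bone slices. If cells form but the confidence interval for the mutant/wild-type ratio falls below a preset margin, report failed resorption. Claim overactive osteoblasts only with positive evidence, such as calcein labeling.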